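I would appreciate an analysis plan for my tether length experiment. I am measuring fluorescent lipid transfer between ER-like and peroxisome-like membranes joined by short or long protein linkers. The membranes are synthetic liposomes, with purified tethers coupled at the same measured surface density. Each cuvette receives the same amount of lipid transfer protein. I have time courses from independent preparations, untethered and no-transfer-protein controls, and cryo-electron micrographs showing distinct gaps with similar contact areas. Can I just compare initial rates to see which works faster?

Yes, comparing initial rates is appropriate. Linker comparisons become difficult in living cells, where a linker can change how much tether arrives at peroxisomes and where they sit, and native ACBD5 contacts can disguise a poor performer. That setting calls for localization matching and testing with ACBD5 both present and depleted.

Your liposomes carry purified tethers at equal measured density. They have no targeting step, no position within a cell and no native tether to remove, so proceed as you intended.

First, convert fluorescence to the fraction of lipid transferred, using the same calibration throughout. Fit a straight line to the early, linear part of each curve. Subtract the slope of the corresponding control without transfer protein to remove spontaneous exchange.

Average repeat cuvettes within each preparation, then calculate the long-minus-short difference for preparations run together. Report its mean and confidence interval, with the untethered rate alongside for scale.

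Present the measured gaps beside the rates. You can say which arrangement transfers faster in this system, although two lengths cannot locate an optimum.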